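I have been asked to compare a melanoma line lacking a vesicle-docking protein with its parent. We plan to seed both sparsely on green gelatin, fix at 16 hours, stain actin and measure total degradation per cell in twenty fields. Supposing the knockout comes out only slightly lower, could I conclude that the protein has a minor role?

My number would merge everything in the field, wherever it arose. A severe change in one region looks mild once the unaffected regions are added in. Thawed cartilage microtissues are like that: they can lose their entire surface layer and still score as mostly viable, because the interior holds most of the cells.

My equivalent of the interior could be the gelatin under the cells. If digestion continues there while nearly stopping elsewhere, I would call the protein unimportant and miss its job. So I couldn't draw that conclusion.

Degradation away from cells can shift far more than degradation beneath them, probably because it comes from secreted, vesicle-borne protease. I'll outline cells by actin and count blind, dividing inside spots by degrading cells and outside spots by cell-free area. A coverslip incubated without cells will give the background. Fewer outside spots could also mean fewer footprints, so I'll track both lines on this same gelatin every 10 minutes for 16 hours.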